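This method is for measuring self-healing in fibrillar small-molecule gels by oscillatory step strain. The usual approach applies one strain at which G″ exceeds G′, and it can overstate the recovery measured after severe shear by nearly tenfold. A fast-cooled 3 wt% amide gel in silicone oil can heal almost fully after 100% strain, about fifty times its crossover, yet regain only about a tenth of its G′ after prolonged shear at 700%.

One possibility is that many network interactions survive mild flow, while severe strain destroys nearly all of them. Alternatively, wall slip, edge fracture or sample loss may lower the apparent G′ without destroying the network. Longer shearing and shorter rests may also widen the contrast.

Test such gels at both a mild and a severe strain. First sweep from 0.01% to 1000% at 1 Hz to choose a linear probe strain, typically 0.01–0.1%. Then test fresh samples in duplicate at 100% and at a severe strain reflecting the intended use, taking 700% as a starting value if that is unknown. One workable schedule is three or four cycles of 10 minutes at the breaking strain and 50 minutes at the probe strain, all at 1 Hz. Keep timings and probe strain identical across runs.

Watch the sample edge throughout. If severe recovery is much lower, repeat with roughened plates or another gap. Attribute the loss to the material only if a similar loss persists with an intact edge.

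Calculate recovery as 100 × recovered G′ / initial G′. Dividing by the preceding cycle hides accumulating losses.

One way to explore intermediate strains is a staircase from 100% to 700% in increments of 100%, with 3 minutes of breaking and 30 minutes at 0.1% per step. With these short steps, recovery can decline gradually, with no sharp threshold. A staircase does not separate amplitude from shear history.

The contrast does not hold for every fibrillar gel, even in silicone oil. A closely related gelator can give a much higher crossover yet recover poorly at just 100%, so do not infer healing from the crossover. With other liquids, concentrations or cooling rates, include the severe test anyway as a cheap precaution. Before choosing a spreadable formulation on these results, check its recovery after actual spreading.

A mild test alone is enough when the material will only meet mild deformation, or when matched tests give similar recovery at both strains. Otherwise, run both and report each recovery with its strain and timings.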